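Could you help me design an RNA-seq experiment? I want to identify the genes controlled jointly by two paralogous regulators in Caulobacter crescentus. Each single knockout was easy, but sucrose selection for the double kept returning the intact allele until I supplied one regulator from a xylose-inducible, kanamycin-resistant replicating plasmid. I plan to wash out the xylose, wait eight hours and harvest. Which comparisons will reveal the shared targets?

Before ordering libraries, find out whether your double knockout can live without its plasmid. Skewed recombination or slightly slower growth could explain the sucrose results. After washout, leaky expression could keep shared targets near their single-knockout levels, while kanamycin and plasmid burden add expression changes of their own.

Freeze the strain, then dilute several cultures 1:1,000 daily in PYE without kanamycin or xylose. Plate each passage and save the first kanamycin-sensitive colonies. Verify both deletions and plasmid loss by PCR, including primers within the supplied regulator.

Sequence the parent, your present strain and the cured clones. If another gene is mutated, restore it, confirm expression and see whether growth worsens, which would suggest suppression. Also knock it out alone and check your candidate transcripts.

Then harvest replicate cultures of plasmid-free wild type, both singles and the double in plain medium at matched density, recording growth rates. Redundantly controlled targets should change most in the double.

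Reserve washout, with residual protein measured, for a plasmid that stays put although wild type sheds it, or for clones that are very sick or need suppressors.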